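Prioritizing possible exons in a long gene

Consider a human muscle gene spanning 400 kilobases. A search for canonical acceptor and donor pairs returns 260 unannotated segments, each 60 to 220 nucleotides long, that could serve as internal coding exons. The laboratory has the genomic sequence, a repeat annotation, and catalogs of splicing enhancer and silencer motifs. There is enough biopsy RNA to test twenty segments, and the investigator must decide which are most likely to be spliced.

Each segment should be judged relative to its immediate surroundings. Motif frequencies vary along a gene, so density within a segment partly reports where it lies. Authentic exons generally form a local peak in enhancers and a local trough in silencers, features that most pseudo-exons lack. The exonic relative abundance captures this difference and is obtained separately for each catalog.

First, define the exon body as the sense sequence less its outermost 3 nucleotides at either end. Second, define two intronic windows of 100 nucleotides, separated from the exon by 20 nucleotides upstream and 6 downstream. These exclusions remove the biased composition of the splice signals. Exons shorter than 46 nucleotides and introns shorter than 126 fall outside the validated range and should be flagged.

Third, locate motifs in each region independently and tally the positions they occupy, with no double counting. Hexamer catalogs compiled from multiple sources serve better than SR-protein binding matrices. Fourth, express the tallies as fractions, De for the body and Di for the pooled windows. Finally, calculate

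Relative abundance = (De − Di) / max(De, Di).

The value lies between −1 and 1 and is defined as zero when both fractions are zero.

Before selecting segments, run controls. Established exons should average about +0.25 for enhancers and −0.4 for silencers, while repeat-free pseudo-exons should lie near zero. Provisionally favor segments above +0.14 for enhancers and below −0.22 for silencers, refining these limits by cross-validation. The advantage over simple density is greatest for silencers.

Consult the repeat annotation as well. Antisense Alu elements reach exon-like silencer values without being spliced, so segments overlapping them must be assessed against Alu pseudo-exons.

Discrimination remains moderate, and the twenty choices still require testing. The method is best supported for ancient internal coding exons with fixed boundaries. A recently evolved or infrequently included exon may show only a faint contrast.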